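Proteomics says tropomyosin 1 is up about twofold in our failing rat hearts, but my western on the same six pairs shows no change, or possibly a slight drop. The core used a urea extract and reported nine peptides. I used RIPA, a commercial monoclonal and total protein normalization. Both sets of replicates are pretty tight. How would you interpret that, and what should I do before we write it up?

Both could be right. My best bet is extraction, since RIPA can leave much myofilament protein in the pellet, while urea recovers it. The methods may also be seeing different isoforms.

1. Blot the core's urea extracts beside your RIPA supernatants and solubilized pellets. Don't boil samples in urea.
2. Run a dilution series from about 0.25 to 5 µg, because tropomyosin is abundant and saturation easily hides a twofold change.
3. Ask which peptides are unique to Tpm1 and whether all nine rise. Map them and your antibody's entire immunogen, if known, onto the splice variants, since failing hearts may gain nonmuscle forms through fibrosis. Compare sequences, because differently named variants can be identical or share alternative exons. If the rising variant contains only part of the immunogen, express it with a tag to check that your antibody sees it.

If the disagreement persists, use a second antibody or targeted mass spectrometry. Until it's resolved, report both results with their extraction methods, without claiming an overall increase.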